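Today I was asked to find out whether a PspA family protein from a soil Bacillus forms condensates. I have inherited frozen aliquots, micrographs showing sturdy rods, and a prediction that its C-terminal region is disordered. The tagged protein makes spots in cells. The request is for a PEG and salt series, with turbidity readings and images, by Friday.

If I crowd those rods directly, I may just clump them and wrongly report a negative, since assembly can lock away flexible regions. I need free subunits first.

I'll titrate urea until light scattering shows dissociation while circular dichroism still shows a folded core. If unfolding comes first, this route is out. Otherwise, the protein goes into urea before PEG and salt, and the lowest sufficient concentration stays in the final mixture. I'll judge droplets by microscopy. I also want a mutant that cannot assemble, because its condensing without urea would argue against a denaturation artifact.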